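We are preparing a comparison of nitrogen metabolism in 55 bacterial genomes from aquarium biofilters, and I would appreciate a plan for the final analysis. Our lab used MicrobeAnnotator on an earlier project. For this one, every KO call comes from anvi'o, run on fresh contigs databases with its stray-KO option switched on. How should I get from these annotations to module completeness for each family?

Most people would simply run anvi-estimate-metabolism and summarize by family, and here that is right. Lists need cleaning first when they come from MicrobeAnnotator v2.05, which inflates completeness by admitting matches of any quality to KOfam profiles lacking thresholds. Your stray-KO setting gave those profiles cutoffs derived from their own source sequences, so the rescoring is done. Anvi'o has also rescued near misses wherever a protein's qualifying hits all named one KO. Go ahead with your current annotations, use the same KEGG snapshot throughout, and record your settings.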